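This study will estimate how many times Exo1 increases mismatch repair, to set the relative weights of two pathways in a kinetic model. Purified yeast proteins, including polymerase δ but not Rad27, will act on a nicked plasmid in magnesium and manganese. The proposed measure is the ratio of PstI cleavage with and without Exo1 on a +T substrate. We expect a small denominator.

A ratio taken directly from +T cleavage could understate the stimulation and give the Exo1-independent pathway too much weight. Without Exo1, a small amount of unrepaired DNA breaks because PstI nicks one strand near an existing nick in the other, likely left by Mlh1-Pms1. Even slight inflation matters in a small denominator.

We will therefore use a less susceptible, 5′-nicked cytosine-cytosine substrate. Each condition will have a partner lacking polymerase alone. The Exo1 partner will retain Exo1, to check whether background arises there too.

Samples of 100 ng will receive the linearizing enzyme and 2 units of PstI for one hour at 37 °C. We will tabulate 100 × fragments / (fragments + full-length linear DNA) for every reaction and partner.

Msh2-Msh6(F337A) reactions will test mispair dependence while keeping strand displacement by polymerase δ suppressed. Values obtained without Msh2-Msh6 will not be subtracted, because displacement can increase in its absence.

The ratio will enter the model only when both controls are small relative to the corresponding complete reactions.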